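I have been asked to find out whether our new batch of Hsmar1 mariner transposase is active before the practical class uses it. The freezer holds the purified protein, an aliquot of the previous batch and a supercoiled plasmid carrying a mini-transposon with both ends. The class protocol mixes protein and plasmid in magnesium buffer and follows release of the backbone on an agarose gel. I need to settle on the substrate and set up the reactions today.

Should I cut the plasmid first? That matters when a copy-out/paste-in transposase has to join its ends into a Figure-eight intermediate, because supercoiled donor can make an active enzyme of that kind look dead. Hsmar1, however, is a cut-and-paste enzyme. It excises its transposon without making a Figure-eight, and supercoiling helps it pair the ends. The concern does not apply, so I will use the plasmid as it is. I will run a time course with both batches and a no-protein control, stop the reactions, and compare how quickly the backbone band appears.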